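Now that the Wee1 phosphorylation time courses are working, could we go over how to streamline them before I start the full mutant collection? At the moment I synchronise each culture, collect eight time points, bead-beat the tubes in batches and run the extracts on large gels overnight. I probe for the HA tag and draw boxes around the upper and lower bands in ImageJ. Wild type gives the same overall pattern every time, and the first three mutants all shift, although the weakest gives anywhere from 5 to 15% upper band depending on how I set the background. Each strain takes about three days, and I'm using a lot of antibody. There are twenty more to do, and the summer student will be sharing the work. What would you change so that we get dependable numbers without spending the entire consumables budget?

Fix the quantification first, since a 5 to 15% spread from background alone will blur your weaker mutants. Replace boxes with lane profiles from unsaturated images, use one rule for the baseline and the split between peaks, and report upper over total. Check linearity with a dilution series and use a phosphatase-treated sample to define zero. Have the student score the same blots blind, and report shifts within the noise as below quantification. If a later mutant shows no shift, its phosphorylated fraction may just be too small to see. Before calling it unphosphorylated, immunoprecipitate it and blot for HA and, if you have a suitable antibody, the phosphosite.

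Next, use your existing curves to choose four points covering baseline, rise, peak and decline. Collect all eight and freeze them as TCA pellets, but process the rest only for mutants that look different. Check synchrony by microscopy, so that a cell cycle delay isn't mistaken for reduced phosphorylation. Stagger three or four mutants plus wild type per session, with two independent cultures each and a third for interesting or borderline ones.

Try existing extracts on a 6 to 7% mini gel, and switch if the doublet resolves. Alkaline lysis could also replace bead-beating if it preserves the shift in a side-by-side test. To save antibody, cut out the Wee1 strip, incubate it in 2 to 3 ml in a sealed bag, and test two- and fourfold greater dilutions. Anti-HA kept cold with azide usually survives several uses, but omit azide if it is HRP-conjugated.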